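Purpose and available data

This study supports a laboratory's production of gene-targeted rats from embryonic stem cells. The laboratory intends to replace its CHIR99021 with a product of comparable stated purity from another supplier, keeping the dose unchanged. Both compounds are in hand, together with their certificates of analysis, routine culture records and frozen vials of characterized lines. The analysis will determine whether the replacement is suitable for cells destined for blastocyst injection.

The natural first check is to compare growth and survival at equal molarity. Both can appear unchanged while a different CHIR99021 source doubles aneuploidy, or worse, in around three passages. Acceptance will therefore depend on karyotypes. Existing evidence is too limited to predict which products do this.

Working stocks will remain unexposed until the decision. For each of two lines, a single karyotyped vial will seed paired cultures that differ solely in inhibitor supplier. Following a minimum of three two-day passages, about 55 G-banded metaphases per culture will be assessed blind, and the affected chromosomes recorded.

Within each line, the effect estimate is d = p_old − p_new, where p is the euploid proportion of n metaphases. Its approximate 95% limits are d ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

The replacement passes if p_new reaches the injection threshold and the upper limit lies below a tolerance fixed beforehand. Limits spanning that tolerance call for more metaphases. Rejection returns production to the original supplier and unexposed cells. Clone requirements will come from these new counts, reports will identify supplier and lot, and karyotyping will be repeated before injection.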